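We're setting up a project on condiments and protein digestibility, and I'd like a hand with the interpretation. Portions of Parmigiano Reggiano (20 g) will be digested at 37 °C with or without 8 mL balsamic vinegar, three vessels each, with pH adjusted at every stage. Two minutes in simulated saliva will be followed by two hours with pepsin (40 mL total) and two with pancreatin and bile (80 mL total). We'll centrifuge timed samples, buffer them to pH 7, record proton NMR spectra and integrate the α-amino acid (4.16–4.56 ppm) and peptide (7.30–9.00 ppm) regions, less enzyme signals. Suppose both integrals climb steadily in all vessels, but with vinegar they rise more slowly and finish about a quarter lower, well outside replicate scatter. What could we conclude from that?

My first thought is that vinegar brings its own signals, which subtracting the enzymes won't cancel. Malate, tartrate and some sugar signals fall in or near 4.16–4.56 ppm, with much weaker aromatic signals downfield. But these add intensity, and should be roughly constant within each stage. They would tend to hide a deficit, and cannot readily explain a slower rise in both regions. A vinegar digest without cheese would refine the size of the effect.

What else differs? Volumes are matched, and pH is adjusted during digestion and measurement, which matters for both enzyme activity and exchangeable amide signals. Neutralised vinegar does leave extra salt, roughly 0.1 M acetate in the final digest, which can reduce probe sensitivity. In an already salty digest, with a tuned probe, I would expect that loss to be well short of a quarter, and scaling to an internal standard removes it.

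I would conclude that balsamic vinegar slows and reduces the release of soluble peptides and amino acids from this cheese over the four-hour model digestion. The quarter describes the NMR signal, and may somewhat understate the reduction in release. It doesn't identify the responsible vinegar component or establish reduced protein absorption in people.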